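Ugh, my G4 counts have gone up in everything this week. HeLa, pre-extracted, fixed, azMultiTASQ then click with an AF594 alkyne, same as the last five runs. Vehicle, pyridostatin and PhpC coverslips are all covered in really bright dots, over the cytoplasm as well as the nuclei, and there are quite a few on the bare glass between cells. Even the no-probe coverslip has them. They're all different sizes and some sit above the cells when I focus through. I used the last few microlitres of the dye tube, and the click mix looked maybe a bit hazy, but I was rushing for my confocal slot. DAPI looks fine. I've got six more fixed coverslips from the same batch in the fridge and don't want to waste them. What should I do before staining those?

Those dots are almost certainly dye aggregates or precipitate from the hazy click mix. G4s wouldn't appear on bare glass or without probe, so discard this week's counts. Your six spare coverslips should be fine in PBS at 4 °C.

1. Open fresh AF594 alkyne, since the dregs are the likeliest culprit. Warm it before opening, dissolve fully, spin at about 15,000 g for ten minutes and pipette from the top.
2. Filter your buffers at 0.2 µm. If your click uses copper, which can also precipitate, make fresh ascorbate, premix the copper with its ligand and add the ascorbate last.
3. Incubate some mix on a blank coverslip, wash and image it. If you see haze or dots, leave out one component at a time to find the source.
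4. Once that is clean, stain one spare without probe, ideally from a duplicated condition. If it's also clean, do the other five with freshly made, clear mix, keeping them wet and washing three times for five minutes.

If a copper mix keeps clouding, replace its stocks or switch to a copper-free DBCO dye, with its own no-probe control. Freeze the new dye in single-use aliquots, and stain the day before your confocal slot so there's time to remake a doubtful mix.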